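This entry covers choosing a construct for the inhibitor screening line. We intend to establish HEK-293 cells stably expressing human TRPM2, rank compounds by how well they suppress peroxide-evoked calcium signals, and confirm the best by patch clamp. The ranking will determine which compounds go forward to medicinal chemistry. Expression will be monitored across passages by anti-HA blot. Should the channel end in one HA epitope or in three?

1. Choose one HA copy, followed immediately by a stop codon. Three copies nearly abolish this channel's H2O2 response in HEK-293 cells, leaving almost no TRPM2 signal for a compound to inhibit. With one copy, most of that response is restored.

2. Do not approve a construct on expression alone. The impaired 3xHA protein has the expected size and reaches the plasma membrane.

3. Before selecting clones, transfect single-HA, untagged and mock cells together and measure Fura-2 responses to 10 mM H2O2. This establishes the assay window and reveals any remaining difference from wild type.

4. Compare current densities at 0.2 mM ADP-ribose with matched pipette calcium, because hit confirmation needs a healthy current. Expect robust currents with one HA copy, whereas the triple-tagged channel gives small ones even at 0.6 mM.

5. Verify that the single tag can be detected. For a weak band, start by optimizing the blot or increasing the load, since extra repeats would cost you the assay.

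6. Once the single-HA construct passes both functional comparisons, build the screening line from it.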